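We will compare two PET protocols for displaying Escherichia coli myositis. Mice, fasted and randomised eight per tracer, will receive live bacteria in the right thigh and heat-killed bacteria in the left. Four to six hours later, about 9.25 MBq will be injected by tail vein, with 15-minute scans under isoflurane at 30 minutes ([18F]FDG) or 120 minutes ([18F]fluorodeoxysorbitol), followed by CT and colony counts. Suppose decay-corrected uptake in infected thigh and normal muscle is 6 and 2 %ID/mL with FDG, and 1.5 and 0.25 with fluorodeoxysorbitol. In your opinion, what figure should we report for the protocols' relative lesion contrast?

The obvious figure is a twofold contrast advantage for the fluorodeoxysorbitol protocol. Its infected-to-normal muscle ratio is 1.5/0.25 = 6, against 6/2 = 3 for FDG. Although FDG gives four times the lesion uptake, it also gives eight times the background.

The unequal uptake times could undo a claim about the tracers themselves, because waiting 120 minutes allows more background clearance than waiting 30, and decay correction does not remove that difference. Here, however, the comparison is between protocols, and each waiting time is part of the protocol being judged. The heat-killed thigh answers the separate question of how well each distinguishes infection from sterile inflammation, so it does not enter this ratio.

The twofold figure holds. Report lesion-to-muscle ratios of 6 for fluorodeoxysorbitol at 120 minutes and 3 for FDG at 30 minutes, calculating the ratio within each mouse and giving a confidence interval for the comparison between the two groups of eight.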